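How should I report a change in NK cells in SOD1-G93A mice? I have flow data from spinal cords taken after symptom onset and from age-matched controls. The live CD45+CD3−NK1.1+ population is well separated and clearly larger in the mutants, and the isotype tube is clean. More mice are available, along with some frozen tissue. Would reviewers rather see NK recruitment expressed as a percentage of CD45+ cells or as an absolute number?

Either figure could present a change in myeloid cells as NK recruitment. Once these mice are symptomatic, NK1.1 can appear on microglia and on CD45-high F4/80+ myeloid cells. Microglia also turn up its gene, Klrb1c, so a clean isotype and a distinct population are compatible with specific staining of the wrong lineage. Even "innate lymphoid cells increased" would go beyond your data. The size of the error is unknown, but it could be the entire effect.

Use the next mice to find out who carries the signal.

First, stain for viability, CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a.

Next, and most importantly, draw lineage gates with NK1.1 hidden. CX3CR1+ cells divide into CD45-intermediate microglia and CD45-high macrophages. CD45-high CX3CR1− cells are only provisional lymphocytes, so inspect F4/80 throughout the CD45-high events. CD11b alone is no reason to reject a cell, as mature NK cells express it.

Now reveal NK1.1, setting a separate background threshold for each compartment. Your NK cells are the nonmyeloid CD3− events positive for NK1.1, NKp46 and CD49b. CD49a helps separate type 1 innate lymphoid cells. List CD3+NK1.1+ presumptive NKT cells on their own, since they may rise too.

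For each compartment, calculate:

NK1.1+ count = total count × positive fraction.

Share of increase = (mutant NK1.1+ count − control NK1.1+ count) ÷ the summed difference across compartments.

Finally, project your old gate onto CD45 versus CX3CR1, assay Klrb1c in sorted myeloid populations, and stain your frozen cord for NKp46 alongside spleen.

Treat the outcome as open. Support for myeloid expression is thin, other groups describe NK infiltration, and these checks can miss meningeal cells or NK cells that have lost NKp46. Until you know, report "CD45+CD3−NK1.1+ cells" and state that they may include microglia, macrophages and other innate lymphoid cells.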